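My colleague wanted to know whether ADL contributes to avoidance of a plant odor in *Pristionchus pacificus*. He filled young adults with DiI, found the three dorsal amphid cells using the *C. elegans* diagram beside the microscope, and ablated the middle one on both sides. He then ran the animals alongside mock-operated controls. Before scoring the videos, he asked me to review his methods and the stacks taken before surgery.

The target was chosen by its place in another species' dye pattern. The middle cell is ADL in *C. elegans*, but most likely ASK in *P. pacificus*. Here ASI does not take up DiI and the putative ADF does, leaving a lookalike row of ADF, ASK, ADL. He probably left ADL intact, so the videos cannot yet answer his question.

He should reopen the stacks and follow the axons. ADL's runs laterally into the nerve ring, outside the amphid commissure, and splits into dorsal and ventral branches. It should lead back to the posterior cell. As supporting evidence, the anterior cell should have a bulbous ending with two cilia, though these can look like one. Searching for paired cilia to find ADL would mislead him, because it has only one in this species.

If the tracing agrees, he should relabel this batch as putative ASK ablations and repeat on the posterior cell. DiO will help, since it fills just ADL and the more ventral ASJ. Anatomy identifies the target, but its role in avoidance still needs that experiment.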